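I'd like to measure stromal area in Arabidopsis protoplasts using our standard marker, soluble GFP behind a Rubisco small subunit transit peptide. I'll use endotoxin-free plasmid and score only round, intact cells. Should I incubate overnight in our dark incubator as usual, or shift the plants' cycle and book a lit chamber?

Damaged cells could distort the areas, but you are already excluding them.

Whenever a reporter must be transported, it is fair to ask whether the culture conditions let it arrive, since a stranded reporter outlines the wrong compartment. The thylakoid protein SCY1-GFP, for example, is left in the stroma after a dark night and needs light to continue.

That problem requires an onward step from stroma to thylakoid, and your marker has none. Its route ends with import, which carries on in darkness, and it is stromal with or without light.

Take your first option and leave the plants on their present schedule. Keep the washed cells in W5 in the dark incubator for 12 hours at 22 °C, then measure the GFP area.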